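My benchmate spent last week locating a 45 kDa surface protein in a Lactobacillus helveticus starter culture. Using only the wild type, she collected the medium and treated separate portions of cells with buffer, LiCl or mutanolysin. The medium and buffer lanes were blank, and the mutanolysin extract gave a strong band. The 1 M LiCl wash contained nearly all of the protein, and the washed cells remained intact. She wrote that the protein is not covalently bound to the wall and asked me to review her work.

Fractionation becomes misleading when a protein refuses to wash off and that refusal is taken as proof of a covalent bond. Tightly bound or trapped proteins can also resist extraction and emerge on wall digestion, so such a claim needs a sortase-null strain, a sorting-motif mutant or chemical evidence. Here, however, LiCl removed the protein from intact cells. A mild salt wash does not break a covalent link to peptidoglycan, so her reading is sound and needs no sortase mutant.

The review can follow the ordinary steps.

1. Check that the methods give the treatment conditions. The usual ones are 1 M LiCl at 42 °C for one hour and, for a separate aliquot, mutanolysin in 0.5 M sucrose with protease inhibitors.
2. Check that the band's identity is documented, as for any blot.
3. Confirm that the lanes represent equal cell equivalents, calculated as optical density multiplied by culture volume. This underlies the statement that nearly all the protein came off.
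4. Compare the salt wash with buffer alone. Her blank buffer lane shows that handling by itself did not shed the protein.
5. Record that the cells stayed intact, which argues against release by lysis.
6. Read the digest alongside the wash. That aliquot had never been exposed to LiCl, so it still carried the protein, and dissolving the wall naturally released it.

An SDS wash would have been important had LiCl failed, because the two reagents release different proteins. One successful mild extraction is enough for her conclusion.

I would approve the result with this sentence: "The protein was released from intact cells by 1 M LiCl, indicating that it is non-covalently associated with the cell surface."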